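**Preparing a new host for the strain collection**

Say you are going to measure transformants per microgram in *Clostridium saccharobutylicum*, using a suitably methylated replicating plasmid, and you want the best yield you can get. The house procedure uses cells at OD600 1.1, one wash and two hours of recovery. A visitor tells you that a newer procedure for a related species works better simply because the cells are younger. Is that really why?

That explanation is possible but unproven, as the newer procedure changes several things together.

1. Harvest at OD600 0.2–0.25, wash twice in cold anaerobic buffer, add 10% (w/v) DMSO and recover for at least four hours after pulsing. Changing only the harvest could forfeit much of any benefit.
2. Run the house procedure alongside with identical DNA. Gains can reach thousands-fold in a related clostridium, but they differ among labs and aren't established in yours.
3. Compare transformants per microgram, correcting for the fraction plated.
4. Switch if a clear advantage repeats in a second batch. Otherwise, keep the house procedure.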